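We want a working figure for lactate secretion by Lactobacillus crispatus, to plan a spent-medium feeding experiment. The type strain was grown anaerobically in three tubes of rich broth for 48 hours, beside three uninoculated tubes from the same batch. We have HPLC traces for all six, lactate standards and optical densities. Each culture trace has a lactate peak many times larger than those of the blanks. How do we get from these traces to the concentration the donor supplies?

Start with where a peak comes from. Lactate in a culture is what the broth contained, plus what the cells released, minus what they took back. Thus C(culture) = C(blank) + S, where S is net secretion.

S depends on the enzymes of the particular strain in the tube. If that strain has lost a pathway, S can be zero even though its species normally makes the product, and no calculation recovers the missing amount. The Gardnerella vaginalis type strain, ATCC 14018, illustrates this. It carries a premature stop in the pyruvate formate-lyase gene and yields no detectable formate, whereas UPII 315-A secretes formate that another vaginal anaerobe could use. Function must therefore be established before type status counts.

In these traces, lactate stands far above the blanks. The pathway works in this exact stock and medium, so the type strain is a suitable donor and the ordinary calculation applies.

1. Within the detector's linear range, peak area A rises with concentration C. Fit the standards to A = mC + b.
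2. Invert that line for each sample and restore its dilution factor d, giving C = d(A − b)/m.
3. Average the three cultures and, separately, the three blanks.
4. Rearrange the opening balance to obtain S = mean C(culture) − mean C(blank).
5. Variances of independent means add, so the standard error is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of the two groups.
6. If spent medium makes up a fraction f of the recipient's broth, the donor contributes f × S on top of the background lactate.

Record S with the strain name, medium, time and optical density, and prepare the larger batch. The figure describes this strain in rich broth. A yield for the whole species would require more isolates.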